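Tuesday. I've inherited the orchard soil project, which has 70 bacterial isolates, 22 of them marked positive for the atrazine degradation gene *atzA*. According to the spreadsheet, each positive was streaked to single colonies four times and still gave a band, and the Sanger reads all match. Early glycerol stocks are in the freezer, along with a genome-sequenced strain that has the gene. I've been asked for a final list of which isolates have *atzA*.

What do these records establish? The reads tell me that *atzA* DNA was in the tubes. They don't tell me it came from the cells we grew. These isolates came out of a mixed community, and PCR can pick up template a thousand to millions of times scarcer than a carrier would supply. Four streaks don't settle it, because such signals can last through five. My list has to rest on copies per genome.

1. I'll extract DNA from the earliest purified stock of all 22.
2. I'll run triplicate qPCRs for *atzA* and single-copy *rpoB*, with equal DNA inputs and reference primers suited to these species. The sequenced carrier, a noncarrier and an extraction blank go on each plate.
3. I'll inspect the melting curves and run dilution series. The slope of Cq against log10 template gives each assay's E = 10^(−1/slope).
4. For each gene, I'll subtract the isolate's Cq from the carrier's to get ΔCq, then compute R = E_atzA^ΔCq_atzA / E_rpoB^ΔCq_rpoB.
5. I'll plot log R and look for groups. R near 1 supports carriage, with some latitude because this gene is often on plasmids. Around 0.001 or lower, about ten or more cycles late, goes down as trace. For anything between, I'll test several colonies for mixture or gene loss.
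6. I'll repeat the measurement over five passages. Stable carriers should stay level, while traces should wander far below or disappear.
7. I'll get genomes for representatives of each group and all unclear cases. I want recognizable flanks and depth similar to or above the chromosome's, and I'll search raw reads in case assembly drops a plasmid.

The evidence behind these boundaries is narrow, so the genomes are my check, and I can't predict how many positives will stand. I also won't assign a cause to any trace. Abundance alone can't separate extracellular DNA, rare carrier cells and lab contamination.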